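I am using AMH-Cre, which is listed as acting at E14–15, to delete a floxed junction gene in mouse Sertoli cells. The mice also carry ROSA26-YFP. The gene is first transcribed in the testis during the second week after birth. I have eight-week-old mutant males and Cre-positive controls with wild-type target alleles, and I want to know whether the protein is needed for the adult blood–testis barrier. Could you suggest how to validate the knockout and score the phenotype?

The usual approach is to accept the published deletion date and validate the knockout at the age of interest. Its flaw is that the date only shows that recombination has happened by then. The Plekha5-inserted AMH-Cre can label essentially all Sertoli cells by E12.5, with a target protein disappearing about a day later. That matters when an early fetal stage serves as an undeleted baseline, or when a phenotype is dated from the deletion. The evidence for early activity is limited and labs report mixed results, so anyone relying on fetal timing should check their own colony from E11.5 onward.

Your gene is not transcribed until the second postnatal week. Whether excision happens at E12 or E15, it comes well before there is any RNA or protein to lose. Go ahead with ordinary adult validation.

1. Genotype each male for Cre, the reporter and the target alleles. Keep your Cre-positive controls, since they account for effects of the driver itself.
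2. Stain mutant and control sections together for YFP, the target protein and a Sertoli marker such as WT1. Use position within the tubule to confirm cell identity.
3. For each animal, divide the number of YFP-positive Sertoli cells by the total number of Sertoli cells. Count Sertoli cells per tubule as well, because loss of recombined cells could distort this fraction.
4. Confirm that the protein is present at control junctions and absent from mutant ones. Check excision by PCR on sorted YFP-positive cells.
5. Test the barrier with an interstitial biotin tracer. Score the fraction of tubules with tracer in the adluminal compartment, blind to genotype.
6. Compare the groups using each animal as one replicate, and record testis weight and histology alongside.

Report the result as the adult consequence of Sertoli cells never having made the protein. You need no embryo collections for that conclusion.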